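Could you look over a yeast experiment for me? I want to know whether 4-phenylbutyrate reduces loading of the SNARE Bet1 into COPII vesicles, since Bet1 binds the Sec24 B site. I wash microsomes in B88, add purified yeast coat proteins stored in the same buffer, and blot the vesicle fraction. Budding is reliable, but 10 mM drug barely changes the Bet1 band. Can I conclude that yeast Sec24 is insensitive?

Not yet, because B88 contains about 160 mM acetate. The B site recognizes carboxylates through clustered arginines, and acetate can bind there too. Your drug is a weak ligand facing a roughly sixteenfold excess of a possible competitor, which could lower baseline capture and hide inhibition.

Remake B88 with potassium and magnesium chloride in place of the acetate salts. Use it for the reaction and the final microsome wash, and exchange every coat protein into chloride so that the stocks do not bring acetate back. Titrate sodium 4-phenylbutyrate around 10 mM, adding NaCl to keep sodium equal in all tubes.

Chloride supports mammalian budding, but confirm that your microsomes still give coat-dependent vesicles. Include a Sec24 B-site mutant to define complete blockade. Blocking the site can also lower vesicle yield, so divide Bet1's treated/control ratio by the mean ratio of several cargoes known to be B-site-independent in yeast.

How much acetate interferes with budding is not established. Find out by running both buffers at equal ionic strength, each with and without drug.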